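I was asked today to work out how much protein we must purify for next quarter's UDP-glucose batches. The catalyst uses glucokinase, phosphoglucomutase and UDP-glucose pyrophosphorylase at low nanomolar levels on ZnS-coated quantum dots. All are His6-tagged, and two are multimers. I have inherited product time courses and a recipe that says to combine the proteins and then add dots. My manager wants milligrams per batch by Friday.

My estimate depends on flux, and this recipe may inflate the order. Multimers cross-link dots immediately, probably fixing enzyme neighbors, so loading along the pathway should beat premixing, with backward loading worst. I'll give the dots glucokinase, then mutase, then pyrophosphorylase, 10 minutes apart. In a second tube, I'll precede each enzyme with a third of the dots, keeping 10-minute gaps, which may help further. Since others' results are mixed, I'll check both against our recipe in unshaken triplicates at matched concentrations, then budget from the fastest.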